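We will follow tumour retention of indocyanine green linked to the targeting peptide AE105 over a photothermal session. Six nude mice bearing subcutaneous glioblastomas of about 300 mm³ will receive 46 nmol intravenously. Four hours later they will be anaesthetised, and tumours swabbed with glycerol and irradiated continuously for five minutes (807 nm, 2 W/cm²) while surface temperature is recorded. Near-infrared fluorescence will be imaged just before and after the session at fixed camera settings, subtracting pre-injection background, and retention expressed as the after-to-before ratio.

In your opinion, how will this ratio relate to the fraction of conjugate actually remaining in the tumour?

Consider what a conjugate molecule goes through. For four hours it circulates, binds or clears in near darkness, and the first image barely disturbs it. Then it spends five minutes illuminated close to its absorption maximum, receiving 600 J/cm². Near the surface, that means very roughly a million excitations per molecule. ICG is not very photostable: singlet oxygen cleaves its polymethine chain, and heat speeds its decomposition. Even one destructive event per hundred thousand to a million excitations would remove much of the signal. Protein binding and depth offer some protection, but your camera preferentially sees the superficial molecules that receive the most light. The peptide can remain in place with a dark dye attached, and neither fixed settings nor background subtraction corrects for that.

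Actual departure is probably much smaller. Conjugate still in the tumour after four hours is unlikely to wash out substantially in five minutes, even with increased perfusion, and heat-damaged vessels may trap it or admit more.

The molecule's optical surroundings also change. Glycerol reduces skin scattering, while heating causes oedema and coagulation, and warm dye may emit less. These effects could move the signal either way, but are unlikely to offset extensive bleaching. Taking both images after the swab, and allowing the tumour to cool, would reduce them.

I expect the ratio to underestimate the fraction of conjugate remaining, probably substantially, with fluorescence falling while most of the peptide stays put. Report it as residual fluorescence, mainly reflecting dye survival. Heating may also plateau or decline as the absorber is lost, although perfusion can do the same. To measure retention, use a radiolabel on the peptide and compare irradiated with sham-treated tumours. Irradiating an excised, dye-loaded tumour, where washout is impossible, would give a quick demonstration of the bleaching, though not an exact correction factor.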